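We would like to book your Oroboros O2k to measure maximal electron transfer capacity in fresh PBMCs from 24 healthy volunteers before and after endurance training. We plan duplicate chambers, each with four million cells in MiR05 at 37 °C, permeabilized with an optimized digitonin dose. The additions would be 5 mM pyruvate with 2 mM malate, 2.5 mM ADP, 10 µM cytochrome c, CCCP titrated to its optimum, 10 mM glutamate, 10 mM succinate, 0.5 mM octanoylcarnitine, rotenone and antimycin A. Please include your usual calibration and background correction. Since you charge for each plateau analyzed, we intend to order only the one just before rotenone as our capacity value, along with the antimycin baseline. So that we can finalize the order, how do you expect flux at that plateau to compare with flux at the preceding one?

The plateau before rotenone follows octanoylcarnitine, and the preceding one follows succinate, so I am really asking what a fatty acid adds to mitochondria already uncoupled and supplied with pyruvate, malate, glutamate and succinate. It opens another route into the ubiquinone pool, through the electron transferring flavoprotein. But complexes I and II are already feeding that pool heavily, all these routes share complexes III and IV, and fatty acid oxidation in PBMCs is modest. I see little room for a gain.

I can see ways to lose flux, though. Octanoylcarnitine is converted to octanoyl-CoA in the matrix, and at 0.5 mM it could tie up free CoA that pyruvate and oxoglutarate dehydrogenases need. The later plateau also comes after longer exposure to digitonin and CCCP, when respiration may be drifting down. The step with the most substrates therefore need not have the highest rate. Since training may change fatty acid handling, any shortfall might also differ between visits and distort your comparison.

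Would your other checks reveal this? Optimized digitonin and the cytochrome c test address membrane damage, but only early in the run. Calibration, background correction and antimycin take care of instrumental and residual oxygen consumption, which matters at these low fluxes, yet they cannot show inhibition. Duplicate chambers would simply share it. With only one capacity plateau analyzed, a depressed value would look perfectly respectable in your results.

I also notice that CCCP is optimized with only pyruvate and malate present. Once succinate increases proton pumping, that dose may no longer release the full rate, which could hold both plateaus below capacity.

On balance, I expect flux after octanoylcarnitine to be about the same as after succinate, or somewhat lower. I am fairly confident there will be no useful rise, and less sure that you will see a real fall. I would order the succinate plateau as your capacity value instead, together with the antimycin baseline, which leaves your cost unchanged. My one precaution would be to confirm the CCCP optimum with a further small addition after succinate, before taking that reading.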